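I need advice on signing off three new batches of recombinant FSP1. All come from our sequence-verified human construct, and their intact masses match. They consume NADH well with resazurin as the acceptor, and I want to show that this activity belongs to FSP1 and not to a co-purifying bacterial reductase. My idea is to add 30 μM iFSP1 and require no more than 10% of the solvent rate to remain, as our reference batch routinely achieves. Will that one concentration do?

Keep the single 30 μM dose and your 10% limit. That concentration causes trouble when purified mouse FSP1 is expected to resist it, because the mouse enzyme is also substantially inhibited, and separating the species takes calibrated curves and a dose near 2 μM. All your batches are confirmed human, so you have no species to separate. At roughly a hundred times the human IC50, inhibition should be almost complete. Run matched solvent wells, no-enzyme blanks and your reference batch, then pass each batch whose blank-corrected rate meets the limit.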